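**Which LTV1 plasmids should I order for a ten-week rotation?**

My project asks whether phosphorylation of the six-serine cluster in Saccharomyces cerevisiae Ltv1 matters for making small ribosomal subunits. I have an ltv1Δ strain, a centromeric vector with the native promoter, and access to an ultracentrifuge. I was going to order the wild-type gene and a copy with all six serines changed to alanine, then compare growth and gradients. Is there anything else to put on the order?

**Best answer**

Yes, order several mutants with only some of the serines changed. In yeast Ltv1, the six-alanine mutant has normal growth, release from pre-40S particles and rRNA processing, whereas S336A/S339A/S342A impairs all three. Your two plasmids would look alike and tempt you to call phosphorylation dispensable.

1. Order that triple mutant and a few other combinations along with the full mutant. Different subsets have different effects, and including them matters more than anything else here.
2. Add the glutamate counterpart of the most defective subset, starting with S336E/S339E/S342E. Glutamate imitates phosphoserine imperfectly, but expect almost normal growth.
3. Transform everything into ltv1Δ cells, with wild type and empty vector as your references. Spot serial dilutions and score them after 3 days at 23 °C.
4. Separate extracts on 7–45% sucrose gradients and immunoblot for Ltv1. Retention in the 40S fractions indicates poor release.
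5. Probe RNA from the same strains for accumulation of the 20S precursor.
6. Check whether the full mutant removes the need for the kinase Hrr25. Put wild-type LTV1, the full mutant or empty vector into an hrr25Δ ltv1Δ shuffle strain, and select against the HRR25 plasmid on 5-FOA. Survival with only the full mutant and empty vector supports bypass. Survival with empty vector alone argues against it.

That last step is useful because the reason for the masking is unsettled. The extra alanines may loosen binding so that Ltv1 leaves without phosphorylation, or they may change local structure so that residual phosphorylation elsewhere is enough.

With only ten weeks, put the partial, full and glutamate mutants on your first order, and base your rotation report on the whole set.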